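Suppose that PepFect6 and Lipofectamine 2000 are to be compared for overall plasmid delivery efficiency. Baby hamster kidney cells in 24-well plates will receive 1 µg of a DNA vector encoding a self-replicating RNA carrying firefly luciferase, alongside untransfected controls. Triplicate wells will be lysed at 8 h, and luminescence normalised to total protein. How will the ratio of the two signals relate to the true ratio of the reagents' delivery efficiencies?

Your ratio assumes that each delivered plasmid yields the same amount of light with either reagent. The shared vector and cells cancel many factors, but they don't cancel timing. Lipid and peptide complexes differ in uptake, endosomal escape and DNA release. The DNA must then reach the nucleus and be transcribed before the RNA can amplify and produce luciferase. At 8 hours, you are probably on the steep early part of that curve. If signal doubles roughly every hour, a two- or three-hour lag gives a four- to eightfold difference with identical eventual delivery. Such a lag is quite plausible, and neither protein normalisation nor untransfected wells corrects it.

Amplification also breaks proportionality later. Once replication saturates a cell, one successful launch and many give similar output, so signal tracks the number of expressing cells more than the amount of DNA delivered.

The 8-hour ratio will therefore favour the faster reagent, probably Lipofectamine 2000, and could even reverse the true ranking. Take a time course at about 8, 12, 24 and 36 hours, watching for replicon toxicity. For overall efficiency, use a non-replicating reporter plasmid and measure both total expression and the percentage of positive cells near each reagent's peak.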